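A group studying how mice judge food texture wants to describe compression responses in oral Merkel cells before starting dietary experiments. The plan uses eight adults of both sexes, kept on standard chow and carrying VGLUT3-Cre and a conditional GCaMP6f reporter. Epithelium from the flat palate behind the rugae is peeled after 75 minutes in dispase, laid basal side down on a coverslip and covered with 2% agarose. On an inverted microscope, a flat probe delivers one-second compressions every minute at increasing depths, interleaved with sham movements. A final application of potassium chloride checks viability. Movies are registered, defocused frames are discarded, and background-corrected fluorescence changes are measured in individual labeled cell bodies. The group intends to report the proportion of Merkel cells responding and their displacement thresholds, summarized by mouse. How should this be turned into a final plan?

The main uncertainty is whether every labeled cell in the peel is a Merkel cell. Behind the rugae, the hard palate runs into territory bearing taste buds, which can come away with the epithelium. Because Cre permanently marks any cell that has expressed VGLUT3, some taste cells could carry the reporter. Seen from below, they might pass for a Merkel cluster, and the excitable ones would also respond to potassium chloride. Silent taste cells would lower the responding proportion, while any activated by ATP from compressed neighbors would distort the thresholds. How much this cross labels them is uncertain, but averaging by mouse would not remove the error.

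Dispase could also leave some Merkel cells on the connective tissue or injure those recovered. It normally separates tissue beneath the basal layer, however, and the viability test identifies dead cells, so this mainly limits the claim to viable, recovered cells. Agarose will absorb some probe travel, which is acceptable if thresholds are reported as probe displacement in this preparation. Standard chow and both sexes suit a descriptive baseline.

Compression may push cells out of focus, so the discarded frames could be those containing the strongest responses. Sham movements would not reproduce that deformation. Still, calcium signals will probably outlast a one-second push and remain visible once focus returns, so the planned processing is reasonable.

The group should proceed with one addition, which is to establish cell identity in the imaged sheets. Each field should be mapped, fixed after potassium chloride, and stained for GFP, keratin 8 and the taste cell marker KCNQ1, since keratin 8 alone marks both populations. Confocal stacks should then be scored blind to responses, excluding cells within taste buds. Proportions and thresholds should be calculated for each mouse from the remaining basal, keratin 8-positive cells that passed the viability test.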